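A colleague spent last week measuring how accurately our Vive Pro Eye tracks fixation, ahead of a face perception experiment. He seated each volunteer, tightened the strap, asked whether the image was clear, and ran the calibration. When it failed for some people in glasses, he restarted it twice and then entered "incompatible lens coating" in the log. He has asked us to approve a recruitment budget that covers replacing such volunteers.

Invite those volunteers back and refit them with the rubber flaps at the bottom of the headset folded down, away from the lenses. Glasses tend to shove these flaps over the infrared illuminators as the headset goes on. Asking about the image cannot exclude this, since the flaps only sometimes intrude on the view, and restarting the software leaves them where they were.

He should also let the headset warm up, particularly on cold mornings, and confirm that neither set of lenses mists over. After any failure, he should take the headset off, inspect for both problems, and fit it again. Only then should he try a volunteer's own contacts or consider exclusion.

The budget should wait for those retries. Most wearers will probably calibrate, but the fixes rest on informal observation, and reflections or frames may still defeat a few.

His accuracy measurements also need these people. Even well-fitted glasses reduce accuracy and precision, so regions drawn around the eyes and mouth should be sized from pilot data that include them.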